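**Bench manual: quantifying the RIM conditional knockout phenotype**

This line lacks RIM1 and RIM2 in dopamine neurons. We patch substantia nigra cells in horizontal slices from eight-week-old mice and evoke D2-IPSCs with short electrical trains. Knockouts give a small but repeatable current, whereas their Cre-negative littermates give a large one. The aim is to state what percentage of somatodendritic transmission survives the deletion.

Part of an electrically evoked D2-IPSC comes from norepinephrine axons. Although minor in littermates, that part can be about half of the knockout current, so raw ratios overstate survival.

1. Collect three stable responses as a reference for recovery.
2. Perfuse both genotypes with 1 µM UK14,304 for eight minutes, since activating α2 autoreceptors suppresses those axons. Average three plateau peaks.
3. Change to 1 µM idazoxan, an α2 blocker. A rebound shows that the recording was not simply fading.
4. Express the mean knockout plateau as a percentage of the mean littermate plateau, because these better reflect dopamine neuron output.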